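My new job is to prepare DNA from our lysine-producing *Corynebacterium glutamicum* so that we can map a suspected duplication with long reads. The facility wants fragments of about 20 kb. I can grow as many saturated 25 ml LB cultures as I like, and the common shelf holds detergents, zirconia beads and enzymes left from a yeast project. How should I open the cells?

Getting enough material is the obvious worry, but with unlimited cultures I can simply pool preparations.

I'm more likely to go wrong by sorting reagents according to what they are famous for. A bottle named for one activity may hold several, so the absence of one substrate doesn't make it inert.

That applies to the yeast leftovers, if they include Zymolyase. My bacterium has no β-1,3-glucan, but the preparation has protease in it too, which may be what helps detergents get in. If I ignore it, I'm choosing between detergents that fail to release DNA and beads that can cut it to 2–8 kb.

Zymolyase plus mixed detergents can give about 20 kb, so I'll use that. For each pellet I need 2 ml with 30 units of Zymolyase 100T, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A and 2% each of SDS, Tween-80 and Triton X-100. It gets half an hour at 50°C, then 3 hours at 37°C, then phenol–chloroform by inversion. Since this is known from just one isolate, I'll include a tube without enzyme and check fragment size before submitting anything.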